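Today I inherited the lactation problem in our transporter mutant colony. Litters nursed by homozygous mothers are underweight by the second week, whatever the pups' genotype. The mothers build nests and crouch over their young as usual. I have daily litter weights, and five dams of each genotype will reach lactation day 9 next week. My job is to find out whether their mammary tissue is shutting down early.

Most people would start by taking the #4 gland, which is easy to dissect, and staining it. But normal markers there would leave my question open. The pups feed from five pairs, and thoracic #3 can regress while #4 carries on. I will therefore treat both as primary samples.

First I will photograph every pair and record suckled teats and pup deaths. Then I will weigh #3 and #4 separately, however small, fixing the left glands and freezing the right. If the sides differ, I will split each gland between treatments. Both positions get alveolar counts, nuclei per area, pSTAT3, pSTAT5, cleaved caspase-3 and β-casein.

I will compare genotypes within position, counting each dam once, and call involution where alveolar loss accompanies higher pSTAT3, more death and lower pSTAT5. Regional involution rests on little evidence, so before claiming it I will test whether the #3 minus #4 difference depends on genotype. If #3 has shrunk, I must also check for abandoned teats and examine virgin and late-pregnant females for failed development.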